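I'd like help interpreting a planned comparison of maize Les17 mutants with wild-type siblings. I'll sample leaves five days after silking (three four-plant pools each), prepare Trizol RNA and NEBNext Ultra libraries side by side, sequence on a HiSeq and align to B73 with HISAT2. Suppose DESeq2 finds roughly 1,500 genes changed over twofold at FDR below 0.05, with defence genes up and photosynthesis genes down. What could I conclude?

RNA sequencing counts fragments from each transcript, and DESeq2 compares each gene with itself across samples after adjusting for library size. Library preparation and sequencing do favour some transcripts over others, but with libraries made side by side, those preferences apply to both genotypes and largely cancel in the fold change.

Could alignment to B73 favour one genotype? That requires a consistent sequence difference between the groups. Siblings share their genetic background, and pooling averages out most of what segregates, leaving mainly the region linked to Les17. Mapping bias might affect a few genes there, but it could not plausibly produce 1,500 changes sorted into defence genes going up and photosynthesis genes going down.

You could therefore conclude that mutant leaves have a substantially different transcript profile five days after silking, with defence expression raised and photosynthetic expression reduced relative to wild-type siblings. Three independent pools per genotype are a reasonable basis for detecting changes of this size, and the FDR threshold means that you would expect no more than roughly 5% of the significant calls to be false.

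The pattern fits a lesion-mimic mutant, in which activated defences and cell death accompany declining chloroplast function. It describes the state of the affected leaves, including the downstream consequences of the lesions, and gives you a sound set of candidate genes and pathways for working out how the mutation produces that state.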